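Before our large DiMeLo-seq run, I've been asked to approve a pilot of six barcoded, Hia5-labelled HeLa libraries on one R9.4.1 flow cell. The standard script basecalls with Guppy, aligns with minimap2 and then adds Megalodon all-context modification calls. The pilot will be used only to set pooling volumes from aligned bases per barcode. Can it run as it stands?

Barcode misassignment might worry people, but we need only pooling proportions, which a few stray reads would barely move.

The script does ask one classifier to read two marks lying side by side. That can spoil its judgement, probably because their joint signal is unlike what it learned. Here added 6mA will probably leave Megalodon's CpG calls poor in labelled regions. For a methylation analysis, I'd take CpGs from Nanopolish or nanoHiMe and score 6mA separately in roughly 50-bp windows.

But those errors can reach a decision only if it uses the calls. Barcodes and alignments are fixed before Megalodon runs, and a miscalled CpG changes neither. The pooling volumes will be identical however wrong the methylation is. I'll run the script unchanged, total the aligned bases for each barcode, and rebalance the pool.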